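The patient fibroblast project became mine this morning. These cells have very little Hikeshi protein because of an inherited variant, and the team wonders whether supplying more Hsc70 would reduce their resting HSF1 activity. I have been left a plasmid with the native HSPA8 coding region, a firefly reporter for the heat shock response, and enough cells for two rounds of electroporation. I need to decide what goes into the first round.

The glow will reflect both how fast luciferase is made and how long it keeps working. With Hikeshi scarce, added Hsc70 may be stranded in the cytoplasm, sustaining the enzyme while barely reaching nuclear HSF1. I could get more light from a true repressor. So I'll attach a classical nuclear localization signal, verify entry by staining, and run the native version alongside it. I'll believe repression if DNAJB1 mRNA and light both drop. Neither the rise nor its cause is established in these fibroblasts, so I'll include constitutive firefly wells at every dose.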